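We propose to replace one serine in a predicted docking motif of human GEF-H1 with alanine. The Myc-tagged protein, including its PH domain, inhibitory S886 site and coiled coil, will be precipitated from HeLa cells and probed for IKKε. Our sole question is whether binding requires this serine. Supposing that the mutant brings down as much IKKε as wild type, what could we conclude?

This design resembles those in which a mutation damages more than its target and so inflates the target's importance. HIV integrase mutants made to lose RNA binding, for instance, also lose a host protein partner, so their defects cannot be assigned to RNA alone. In GEF-H1, S399A abolishes IKKε binding indirectly, by raising phosphorylation at S886.

That mistake, however, needs a loss to misattribute, and your supposed result contains none. Phosphorylation might well shift in your mutant, but a protein that binds without the serine does not require it, whatever happens at S886.

I support the ordinary comparison of mutant, wild type and empty vector, with IKKε normalised to precipitated bait. For this outcome, no S886A background is needed. Conclude that the serine is dispensable for association under these conditions, without extending the claim to its whole motif.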